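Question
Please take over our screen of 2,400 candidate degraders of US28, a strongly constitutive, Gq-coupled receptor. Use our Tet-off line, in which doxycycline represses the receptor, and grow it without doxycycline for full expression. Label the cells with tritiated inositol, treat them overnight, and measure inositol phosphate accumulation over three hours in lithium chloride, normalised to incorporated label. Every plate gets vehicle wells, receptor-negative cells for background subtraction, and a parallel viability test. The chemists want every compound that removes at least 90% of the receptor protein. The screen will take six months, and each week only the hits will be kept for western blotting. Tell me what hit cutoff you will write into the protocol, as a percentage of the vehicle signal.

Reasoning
The obvious cutoff is 10% of vehicle, but that requires inositol phosphate to fall in proportion to receptor protein. Between the two, the receptor must activate Gq, Gq must activate phospholipase C, and the enzyme must draw on a limited pool of labelled lipid for three hours.

Several possible distortions are already covered. Receptor-negative cells remove basal turnover, normalisation handles differences in labelling, and the viability test catches gross toxicity. Compounds that block signalling without degrading anything will pass, but your westerns will expose them, so they only cost some blotting.

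Saturation is the problem that remains. A strongly constitutive receptor at full expression may be well in excess of what the pathway needs. As an illustration, if signalling were half-maximal at 5% of your starting receptor level, removing 90% would leave about 70% of the vehicle signal. With a larger reserve, it could leave over 90%. I do not know that your line behaves this way, but I think the risk is considerable. Because only hits are blotted, you could discard the very compounds the chemists want for six months and never see evidence of it.

Simply choosing a generous cutoff would not settle this, since a sufficiently saturated assay cannot separate a good degrader from vehicle at any threshold. Fortunately, your Tet-off line lets us measure the relationship. Before screening, I will titrate doxycycline, let receptor levels settle, and run quantitative westerns alongside the exact screening assay. A dilution series of untreated lysate will locate the point where 10% of the protein remains.

If the signal there is indistinguishable from vehicle, I will screen at a doxycycline dose that brings expression into the responsive range, calibrate a tenfold drop from that baseline, and confirm hits at full expression. That should take about two weeks.

I will therefore write no fixed percentage yet. The cutoff will be the measured percentage of vehicle signal at 10% remaining receptor, plus three standard deviations of replicate wells, with everything at or below it kept for blotting. I expect it to lie well above 10%.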